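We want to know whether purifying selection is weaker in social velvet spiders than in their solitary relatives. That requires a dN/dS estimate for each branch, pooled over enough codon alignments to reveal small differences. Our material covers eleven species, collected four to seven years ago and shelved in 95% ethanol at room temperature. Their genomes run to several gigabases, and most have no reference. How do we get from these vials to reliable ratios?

Start from what dN/dS consumes, which is aligned coding sequence. If a fraction f of the genome codes for protein, N shotgun reads supply only about fN coding reads, and f is tiny here. Messenger RNA supplies the exons already spliced together.

Next, consider the vial. Strong ethanol dehydrates tissue, probably slowing RNA decay. Copies of a transcript break in different places, so their fragments overlap and can be reassembled. Years of storage can therefore leave thousands of shared single-copy genes recoverable, with BUSCO recovery approaching 90%, possibly counting fragments.

It follows that you should try RNA before recollecting. Because little may remain, powder a whole blotted spider over liquid nitrogen, keeping another as a voucher. Extract with 900 µl TRIzol and 8 µl glycogen, choose the best Bioanalyzer profiles, and sequence amplified cDNA. Assemble with Trinity, remove prey and microbial transcripts, assign orthologs, and fit branch models to the codon alignments.

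This argument cannot predict how many extractions will fail, so pilot a few specimens, including the oldest.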